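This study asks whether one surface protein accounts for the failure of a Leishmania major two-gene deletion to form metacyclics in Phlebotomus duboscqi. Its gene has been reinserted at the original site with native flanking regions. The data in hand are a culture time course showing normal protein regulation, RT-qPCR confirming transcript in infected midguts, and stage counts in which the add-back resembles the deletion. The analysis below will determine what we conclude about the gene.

The deciding measurement will be immunofluorescence for the protein in parasites dissected from flies, compared with a line carrying the intact locus. Our existing checks cannot replace it, because regulation is largely post-transcriptional and a transcribed construct can yield protein in culture but none detectable in the gut.

Both add-backs, wild type and the deletion will be fed to flies in parallel. We will dissect when wild type expresses the protein, including before the lines diverge if expression starts that early. Cultured add-back cells will be stained and imaged identically, and gut-derived deletion cells will define background. Within stages assigned by morphology alone, we will compare intensity, localisation and the fraction of positive cells.

Three interpretations are fixed in advance. Proper expression without rescue, provided the whole locus rescues, means the gene is insufficient in this background. Absence from stages that stain in controls implicates the construct. Failure to reach the expressing stage leaves cause and consequence inseparable. In the last two cases, we will report that the construct did not rescue and sufficiency remains unresolved.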